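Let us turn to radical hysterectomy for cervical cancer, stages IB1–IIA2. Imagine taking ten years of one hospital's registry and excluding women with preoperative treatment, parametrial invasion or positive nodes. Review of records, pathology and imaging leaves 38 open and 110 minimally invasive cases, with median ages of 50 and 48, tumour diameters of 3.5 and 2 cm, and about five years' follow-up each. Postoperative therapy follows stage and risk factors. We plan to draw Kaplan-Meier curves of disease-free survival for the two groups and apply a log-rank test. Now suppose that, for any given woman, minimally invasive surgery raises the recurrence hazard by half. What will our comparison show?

A Kaplan-Meier curve responds to every recurrence or death in a group, whatever caused it. Your curves will therefore reflect both the operation and the tumours selected for it, and the open group's tumours are considerably larger, at 3.5 against 2 cm. Size predicts recurrence and travels with deep stromal and lymphovascular invasion. Excluding positive nodes and parametrial disease narrows that difference in risk without removing it, and postoperative therapy only partly offsets it.

To hide the surgical harm completely, the open group would need a baseline hazard 1.5 times that of the minimally invasive group. That takes only about a 30% increase per centimetre, which is quite plausible. As a rough estimate, your size gap carries a 1.5- to 2-fold hazard, leaving an observed hazard ratio of about 0.75 to 1.0 for minimally invasive surgery. If the approach did no harm at all, its curve should lie above the open curve, with a ratio of roughly 0.5 to 0.7. Overlapping curves are thus what real harm could look like here.

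The number of events is also limiting. If roughly 10 to 15% of these 148 women relapse, you will have 15 to 22 events. With your unequal groups, the 95% confidence interval would extend about threefold either side of the estimate. Even without confounding, the chance of detecting a ratio of 1.5 would be only around 10 to 15%.

Your comparison will most likely show similar curves, perhaps slightly favouring minimally invasive surgery, and a non-significant log-rank test, despite the true 50% increase in hazard. It should not be read as evidence of equal safety. Adjust or weight for tumour diameter within the range where the groups overlap, and report the hazard ratio with its interval. That reduces the bias, but detecting this effect reliably needs roughly 200 to 250 events, which means pooling across hospitals.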